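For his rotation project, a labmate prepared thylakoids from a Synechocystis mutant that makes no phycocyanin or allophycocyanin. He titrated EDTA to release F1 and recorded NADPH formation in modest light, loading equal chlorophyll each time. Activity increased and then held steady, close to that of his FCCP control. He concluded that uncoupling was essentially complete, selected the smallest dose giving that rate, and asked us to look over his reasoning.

Rates from EDTA-treated cyanobacterial membranes normally reflect two losses: F1 removal speeds electron flow, while phycobilisome removal cuts light capture. Under low illumination, these can balance into a false plateau, which calls for adding antennae back before comparing doses.

His mutant, however, lacks the proteins that build phycobilisomes, so EDTA had none to remove. Equal chlorophyll is a fair basis for comparing his samples, and their agreement with FCCP supports his interpretation. He should keep the selected dose, wash out the EDTA as usual, and proceed with the membranes as they are.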